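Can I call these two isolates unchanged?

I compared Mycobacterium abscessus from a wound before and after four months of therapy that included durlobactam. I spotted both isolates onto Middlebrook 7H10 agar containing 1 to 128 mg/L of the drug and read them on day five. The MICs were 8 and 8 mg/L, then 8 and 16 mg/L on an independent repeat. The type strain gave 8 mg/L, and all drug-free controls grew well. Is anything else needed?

Yes, you can call them unchanged, and no further assay is needed. A flat durlobactam MIC is untrustworthy when it comes from broth, where resistance such as that caused by PonA1 loss may barely register. You measured yours on agar, which is where that resistance shows up.

Read the numbers in the ordinary way. Your later-to-baseline ratios are one and two, both within normal assay variation and below the working threshold of fourfold. Report that no reduction in durlobactam susceptibility was detected, and state the medium and incubation time.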